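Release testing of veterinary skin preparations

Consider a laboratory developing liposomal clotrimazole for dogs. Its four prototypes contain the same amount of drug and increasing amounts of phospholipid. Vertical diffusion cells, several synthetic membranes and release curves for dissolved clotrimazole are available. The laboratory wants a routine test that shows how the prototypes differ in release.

The natural first move is to screen membranes with solution and confirm that one prototype crosses more slowly. This misses interference that appears only at higher lipid levels. Two membranes can transmit free drug alike yet order the prototypes differently, and one that holds vesicles can itself produce an impressive gap from solution.

Instead, test each prototype on each presoaked candidate, matching pore sizes and using about six replicates. Never economize by omitting the richest prototype. Keep the solution as a control and record three quantities over roughly eight hours. Rate is the linear slope of cumulative release per area against the square root of time. Lag is the square of that line's horizontal intercept. Retention is the drug recovered from the chopped membrane after 15 minutes of sonication in ethanol.

A reversed order, or a between-membrane rate ratio that varies with composition beyond scatter, signals interference. Discard a membrane combining lower rates, longer lags and higher retention. Favor short lags and low retention throughout, then assay the receptor for lipid. The resulting order need not predict permeation through canine skin.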